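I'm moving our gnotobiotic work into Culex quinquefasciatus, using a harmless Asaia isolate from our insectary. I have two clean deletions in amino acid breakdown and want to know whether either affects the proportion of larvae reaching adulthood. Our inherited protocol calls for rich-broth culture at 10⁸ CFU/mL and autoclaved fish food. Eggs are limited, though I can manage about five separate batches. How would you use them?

Split every batch between two starting densities, about 10³ and 10⁸ CFU/mL, and test the parent and both deletions at each. Spending all your eggs on the inherited protocol risks a precise but misleading negative. A large mass of broth-fed cells probably supplies nutrients regardless of the deletion, whereas a few founders must make their biomass from fish food.

This masking is known from E. coli fatty acid degradation in Aedes aegypti. Nobody can promise it for your pairing, and the dose at which it begins is unknown. Running both densities will tell you whether it applies.

1. Pilot the parent at 10³ CFU/mL. If it does not dependably produce adults, increase the dose stepwise and adopt the lowest that does.
2. Wash all cultures, dilute them, and plate the suspensions to verify what you added. Give every well the same ration and leave some uninoculated.
3. Put one sterile first instar in each well. Record adults, stalled larvae and deaths daily for 14 days, extending this if Culex with the parent needs longer.
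4. Reserve extra wells for viable counts in the water at several times and in fourth instars. Prioritise the low dose, since normal colonisation after a heavy inoculum does not guarantee it after a light one.
5. Analyse emergence with the binomial mixed model adult ~ strain * dose + (1 | replicate), treating each independent batch as a replicate. Test each deletion against the parent within dose, with a multiple-comparison correction.

A deletion that reaches normal numbers but produces fewer adults probably removes a metabolic contribution. If the deficit disappears at 10⁸, the usual protocol masks it. If bacterial numbers also fall, poor establishment could explain the result. Complement any hit. Report a pathway as unnecessary only if the low-dose interval excludes an important reduction, specifying your inoculum and food.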